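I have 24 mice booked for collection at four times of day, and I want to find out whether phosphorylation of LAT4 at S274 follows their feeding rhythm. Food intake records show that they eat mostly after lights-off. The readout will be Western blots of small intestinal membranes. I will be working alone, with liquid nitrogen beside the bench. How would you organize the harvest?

Your bands will come from whatever LAT4 survives between dissection and loading. Scraping probably mixes broken cells with gut proteases, so even promptly frozen scrapings can be useless. Villus isolation is slower but keeps daily phosphorylation changes detectable.

Stagger the mice to allow for it. Keep everything ice-cold, adding protease and phosphatase inhibitors. Give opened, gently wiped gut pieces three vigorous washes in PBS lacking calcium and magnesium, followed by 30 minutes rotating in 2 mM EDTA. Replace the liquid with PBS, invert to release villi, and pellet them for lysis. Rehearse on a spare animal, checking for intact LAT4.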